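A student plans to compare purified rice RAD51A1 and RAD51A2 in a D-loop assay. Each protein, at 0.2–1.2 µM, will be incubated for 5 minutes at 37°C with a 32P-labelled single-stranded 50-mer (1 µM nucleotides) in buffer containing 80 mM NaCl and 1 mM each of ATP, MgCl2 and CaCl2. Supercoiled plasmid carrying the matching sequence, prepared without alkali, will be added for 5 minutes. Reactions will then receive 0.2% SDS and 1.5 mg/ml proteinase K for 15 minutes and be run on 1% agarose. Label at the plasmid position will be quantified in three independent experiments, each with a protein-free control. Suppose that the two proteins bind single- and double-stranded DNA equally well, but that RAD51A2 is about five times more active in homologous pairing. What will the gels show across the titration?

If these gels misled me despite clean protein-free lanes, the fault would have to depend on protein. I first picture RAD51 holding the oligonucleotide on the plasmid regardless of sequence. But SDS and 1.5 mg/ml proteinase K should destroy such bridges, leaving only base-paired joints to survive electrophoresis. Equal DNA binding also gives little reason for a large artefact specific to RAD51A2. A heterologous plasmid would confirm this, but I expect it to be blank. Avoiding alkali also removes the usual source of denatured plasmid that anneals without true strand invasion.

Next I wonder whether the titration could hide the difference. At three nucleotides per monomer, the oligonucleotide needs about 0.33 µM protein, so the range runs from incomplete coverage to nearly fourfold excess. Spare protein can coat the plasmid and inhibit pairing, but that should affect both proteins similarly. Calcium helps preserve active ATP-bound filaments, and five minutes with the typically modest yields of RAD51 makes it unlikely that both reactions will reach the same ceiling.

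I expect fast-running free oligonucleotide in every lane, essentially no plasmid-associated label without protein, and a D-loop band that is clearly stronger with RAD51A2. Signal should be weak at 0.2 µM, rise as filaments fill, then level off or perhaps dip at the highest concentrations. RAD51A1 should give a faint band throughout, roughly a fifth as intense wherever both are measurable and unsaturated.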